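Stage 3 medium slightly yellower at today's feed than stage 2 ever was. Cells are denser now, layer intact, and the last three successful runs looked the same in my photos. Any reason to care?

No, that sounds normal. More cells make more lactate, so the phenol red turns a little yellower between feeds, and the stage 3 medium may also start at a different shade. With an intact layer and three successful runs that looked the same, keep feeding on schedule.

I'd only look again if it turns bright yellow within hours of a feed, goes cloudy, or the layer starts lifting. Cloudiness calls for a contamination check under the microscope, while clear but very yellow medium usually just needs about 25% more volume.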